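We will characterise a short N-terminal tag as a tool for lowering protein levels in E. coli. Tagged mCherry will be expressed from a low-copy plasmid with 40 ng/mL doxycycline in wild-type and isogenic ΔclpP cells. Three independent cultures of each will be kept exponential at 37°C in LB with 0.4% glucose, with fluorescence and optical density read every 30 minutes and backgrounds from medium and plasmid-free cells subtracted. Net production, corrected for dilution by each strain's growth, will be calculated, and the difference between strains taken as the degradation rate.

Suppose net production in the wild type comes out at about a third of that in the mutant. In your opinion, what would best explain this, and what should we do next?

Could mCherry itself be unstable? To produce this gap, it would need to be destroyed rapidly and specifically through ClpP, yet untagged mCherry is long-lived in E. coli. Maturation delay and photobleaching should be similar in both strains, and growth dilution is already corrected. The reporter is therefore an unlikely cause.

The best explanation is that the tag directs mCherry to ClpP. Assuming equal synthesis, degradation removes roughly two thirds of the output that would otherwise appear as fluorescence. Next, test ΔclpX, ΔclpA and ΔclpS strains to identify the recognition route, measure the half-life after stopping translation, with untagged mCherry as the baseline, and try the tag on other proteins.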